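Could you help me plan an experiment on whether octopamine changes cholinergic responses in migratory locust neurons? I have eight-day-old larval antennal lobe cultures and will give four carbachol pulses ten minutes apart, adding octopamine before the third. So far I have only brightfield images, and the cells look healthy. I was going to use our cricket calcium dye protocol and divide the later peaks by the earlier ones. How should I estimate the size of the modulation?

Several common AM-ester indicators are rapidly sequestered and extruded by cultured locust neurons, so your ratio could show inhibition where there is only dye loss. Secure the signal first.

1. Load Cal-520 AM (8 µM, 90 minutes, 30 °C) in L15 with 10 mM HEPES, pH 7.3.
2. Since loss rates are unknown, apply the ionophore calcimycin (5 µM) to separate dishes at your first and fourth pulse times. If responses are weak or decline, revise the loading or shorten the session.
3. Once that passes, compare your ratios between octopamine and vehicle dishes.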